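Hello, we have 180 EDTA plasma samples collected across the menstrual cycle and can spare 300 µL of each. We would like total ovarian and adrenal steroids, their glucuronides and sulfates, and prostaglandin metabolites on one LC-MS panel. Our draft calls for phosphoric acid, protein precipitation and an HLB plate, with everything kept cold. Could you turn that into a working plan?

Drop the phosphoric acid and give the plasma a brief, warm proteinase K treatment before precipitation. Bound analytes can otherwise settle out with the protein. Digestion probably frees them, while that acid can reduce your yield. Brief warming is generally tolerated, though parent prostaglandins would need separate testing.

1. Combine each sample with internal standards, then with 6 µL of 20 mg/mL enzyme and 6 µL of 0.25 M CaCl2.
2. Incubate at 37 °C for 15 minutes with strong shaking.
3. Introduce 150 µL of 0.1 M ZnSO4 and 300 µL of cold methanol. At 4 °C, mix for 10 minutes and centrifuge for another 10 at 3,200 × g.
4. Bring 450 µL of supernatant to approximately 25% methanol with 270 µL of water.
5. Apply it to about 12 mg of conditioned HLB. Pass through 600 µL each of water, 5% acetonitrile and acetonitrile, collecting the last.

This has had little independent validation, so begin with pooled plasma, comparing uncorrected endogenous areas after acid, enzyme and no pretreatment.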